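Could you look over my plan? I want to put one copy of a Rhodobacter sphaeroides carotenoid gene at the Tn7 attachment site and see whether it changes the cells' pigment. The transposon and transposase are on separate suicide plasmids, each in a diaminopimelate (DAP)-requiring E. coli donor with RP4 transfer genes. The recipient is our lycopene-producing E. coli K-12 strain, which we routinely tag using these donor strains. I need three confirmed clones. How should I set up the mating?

Mix the two donors with your recipient in the ordinary triparental mating.

The case that needs more is a wild-type R. sphaeroides recipient. There, this scheme can give no colonies despite both donors having RP4 machinery, and adding a conjugal helper strain recovers integrants. Only your cargo comes from Rhodobacter, though. The cells receiving it are E. coli that you already tag this way, so neither delivery nor transposase expression stands between you and three clones.

Grow each donor with its antibiotic and 300 µM DAP, and grow the recipient separately. Wash away the antibiotics, combine the three cultures in your normal proportions, pellet them and spot them on antibiotic-free agar with DAP. After your usual mating period, resuspend the cells and select for the transposon marker on plates lacking DAP. The donors cannot grow there, but your K-12 recipient can.

Streak several colonies to purity and confirm their insertions by junction PCR. Keep three positive clones and compare their pigment with that of the parent.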